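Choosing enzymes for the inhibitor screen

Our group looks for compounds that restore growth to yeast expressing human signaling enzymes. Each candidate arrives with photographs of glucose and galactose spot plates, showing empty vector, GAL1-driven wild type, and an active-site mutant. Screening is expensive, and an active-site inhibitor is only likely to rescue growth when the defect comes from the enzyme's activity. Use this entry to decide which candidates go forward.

1. Check that the plates came from fresh, independent transformants kept in selective glucose and matched for OD600. Raffinose relieves repression and can favor suppressors.
2. Score glucose first, as a low-expression experiment. Repressed GAL1 still makes a little protein, so a weak wild-type row can reflect real inhibition despite equal loading.
3. Advance candidates whose wild type is inhibited there while the mutant grows like the vector, even if both fail on galactose. Full induction can make slight residual activity sufficient to stop growth, so selecting on galactose alone could discard the most potent enzymes.
4. When both grow normally on glucose, decide from galactose, because these candidates need more expression to show an effect.
5. Hold candidates that neither plate separates. Use a titratable promoter if both fail only on galactose, and lower the copy number if both fail on glucose.
6. Before ordering compounds, confirm mutant protein after brief induction, since an absent protein also permits growth. The evidence behind step 3 is narrow, so check each mutant's residual activity in vitro too.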